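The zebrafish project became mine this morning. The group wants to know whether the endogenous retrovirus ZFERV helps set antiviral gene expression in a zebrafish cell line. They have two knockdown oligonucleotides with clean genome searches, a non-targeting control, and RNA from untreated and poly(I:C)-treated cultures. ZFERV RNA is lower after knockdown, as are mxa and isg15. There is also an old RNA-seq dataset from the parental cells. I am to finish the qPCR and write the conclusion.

A quick write-up would give ZFERV all the credit when other retroviral families may have gone down with it. Their promoters could depend on interferon or NF-κB activity that ZFERV RNA helps maintain. ZFERV might then start the change while contributing little of the active RNA, and the genome searches would still look clean. The evidence is thin and comes from human cells, so I need to find out whether it happens in ours.

The choice of families matters most. I will use the RNA-seq data to select about five that are expressed, checking inducibility by qPCR and making sure that some are distant from ZFERV and match neither oligonucleotide. Testing only close relatives could miss the whole effect.

For each family I will align the copies, cluster them and design primers where each cluster varies least. After confirming that none amplifies ZFERV, I will run them on the same plate as ZFERV, keeping the oligonucleotides separate and covering both treatments. No-reverse-transcriptase wells will reveal any genomic DNA.

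My ΔCt is the family's Ct minus the reference genes' mean, and ΔΔCt is the knockdown value minus the matched control value. The surviving fraction is 2^(−ΔΔCt). I will treat losing a quarter as meaningful, so "spared" requires a confidence interval entirely above 0.75.

If others fall, my conclusion will link the weaker antiviral expression to a reduction in several families after ZFERV targeting. If they stay level, I can claim specificity within this set.

To implicate double-stranded RNA, I would pull it down and quantify each affected family against input, adding strand-specific reverse transcription to separate sense from antisense. An unvalidated but sensible feedback test would ask whether blocking signaling lowers those families in controls and restoring it raises them after knockdown. Two agreeing oligonucleotides would make off-target silencing less likely, but either could set off feedback.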